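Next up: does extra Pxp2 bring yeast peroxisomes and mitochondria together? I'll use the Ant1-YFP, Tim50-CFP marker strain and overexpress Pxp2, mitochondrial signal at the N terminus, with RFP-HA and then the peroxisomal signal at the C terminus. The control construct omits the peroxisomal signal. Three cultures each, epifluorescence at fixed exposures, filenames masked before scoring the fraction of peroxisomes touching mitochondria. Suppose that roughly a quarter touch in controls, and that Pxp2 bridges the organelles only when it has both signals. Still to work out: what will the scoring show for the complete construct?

I need both signals to remain usable, so I'll start with what the tag does to them. The mitochondrial signal is free at the N terminus, and the peroxisomal signal follows RFP-HA, leaving it at the extreme C terminus where Pex5 can bind it. Could RFP itself create the contacts? A tightly folded domain can slow mitochondrial import and leave the tail exposed for longer, which might strengthen bridging. But my control carries the same RFP-HA and mitochondrial signal, so any general stickiness or import stress is shared. The tag could affect the size of the increase, but it is unlikely to produce one that depends on the peroxisomal signal by some unrelated route.

RFP is also a bright fluorophore that will now sit in both organelles. If it leaked into the marker channels, it could blur their identities. To invent many contacts, that leak would have to rival Ant1-YFP or Tim50-CFP, which is unlikely with suitable bandpass filters and easy to check in cells expressing RFP alone.

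Epifluorescence will also count some near neighbours as touching. That background is already part of my control's quarter, and it should be similar in both strains unless the mitochondrial network changes markedly. With three quarters of peroxisomes still apart, there is plenty of room for a rise.

I therefore expect the complete construct to give a clearly higher touching fraction than the control, perhaps 40 to 50% as a rough guess, with the exact value depending on expression. That would show that extra tagged Pxp2 brings the organelles together in a way that requires its peroxisomal signal.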